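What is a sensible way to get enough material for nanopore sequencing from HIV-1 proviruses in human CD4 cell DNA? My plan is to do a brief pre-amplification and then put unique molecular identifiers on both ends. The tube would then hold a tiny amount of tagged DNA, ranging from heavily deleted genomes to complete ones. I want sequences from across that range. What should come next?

Amplify the whole mixture with universal primers in four rounds of ten cycles. Use LongAmp Taq with ten-minute extensions at 65°C. Between rounds, do a 1.0× bead cleanup, elute in 30 µl, and put 10 µl into fresh mix.

It is tempting to separate sizes first in case the short molecules take over, but you would lose scarce template needlessly. This schedule produces enough DNA for nanopore sequencing, with bands from 700 bp to 10 kb still present. Expect your long genomes to come through, and leave the sample unfractionated.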